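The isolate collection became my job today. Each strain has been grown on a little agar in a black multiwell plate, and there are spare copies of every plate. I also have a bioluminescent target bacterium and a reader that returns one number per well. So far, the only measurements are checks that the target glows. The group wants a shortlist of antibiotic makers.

What would make that single number trustworthy? The antibiotic has to reach nearly every target cell. My instinct is an agar overlay, but a poorly diffusing compound could leave the perimeter alive and shining, and I'd discard a real producer. So the essential choice is liquid. I'll add 100 µL of nutrient broth carrying about 5 × 10^5 CFU/mL of growing target cells.

Next, what counts as inhibition? Ordinary neighbors can push the light up or down, so partial dimming tells me little. I'll hold triplicate plates humid at 30°C, read at 24 and 48 hours, and demand instrument background: signal ≤ blank mean + 4 × blank SD, using wells without target cells as blanks. Relaxing that would mostly admit fast-growing competitors.

The evidence for broth is narrow, and its advantage depends on the reporter. I'll therefore check that a known hydrophobic-antibiotic producer passes and known nonproducers fail, and photograph a plate for bright edges.

My shortlist will be unranked and will miss weak producers. Strong acid can also darken wells, so each candidate needs separate confirmation.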